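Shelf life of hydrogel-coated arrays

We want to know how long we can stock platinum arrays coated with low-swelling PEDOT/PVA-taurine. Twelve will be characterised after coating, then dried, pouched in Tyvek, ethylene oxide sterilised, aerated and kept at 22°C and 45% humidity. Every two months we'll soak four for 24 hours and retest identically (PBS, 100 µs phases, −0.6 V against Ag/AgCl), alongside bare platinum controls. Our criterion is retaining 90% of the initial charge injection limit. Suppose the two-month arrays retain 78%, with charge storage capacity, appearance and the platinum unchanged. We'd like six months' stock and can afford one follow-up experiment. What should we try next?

Before treating 78% as a decay rate, look at what separates the two measurements. Your baseline came from freshly coated arrays, whereas the retest followed drying, ethylene oxide, two months in a pouch and rehydration. Only one of those is shelf time.

Drift in the reference electrode or pulse rig is unlikely because the platinum is unchanged. Substantial PEDOT oxidation or coating loss should reduce charge storage capacity, and that has held, as has appearance. Neither result gives you much reason to spend your one experiment on inert gas packaging or better adhesion.

The useful clue is that slow voltammetry gives ions seconds to reach the polymer, while your pulses allow 100 µs. The capacity seems to be present but harder to reach quickly. Drying can collapse a PVA network and encourage tight hydrogen bonding between chains, and a warm sterilisation cycle may consolidate it. A day's soak is ample for a thin, freely swelling gel, but your low-swelling formulation could take much longer to relax, even after water has penetrated. That leaves slow recovery or a permanent processing step as serious alternatives to ageing.

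I'd run one extended soak comparing stored arrays with freshly processed ones. Coat and characterise four new arrays, dry, sterilise and aerate them, then immediately immerse them alongside four unopened stored arrays. Measure the injection limit at one, three, seven and fourteen days, each against its own original value. Keep the test pulsing brief and identical, since stimulation can itself condition the coating.

If both groups start near 78% and recover together, the soak was too short. If both stay there, processing caused the loss, and holding less stock won't help. If the stored group recovers more slowly or plateaus lower, storage really contributes. My bet, with moderate confidence, is on processing and rehydration. Recovery only counts if that soak is practical before use, and your last four pouches should stay sealed for the actual six-month test.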